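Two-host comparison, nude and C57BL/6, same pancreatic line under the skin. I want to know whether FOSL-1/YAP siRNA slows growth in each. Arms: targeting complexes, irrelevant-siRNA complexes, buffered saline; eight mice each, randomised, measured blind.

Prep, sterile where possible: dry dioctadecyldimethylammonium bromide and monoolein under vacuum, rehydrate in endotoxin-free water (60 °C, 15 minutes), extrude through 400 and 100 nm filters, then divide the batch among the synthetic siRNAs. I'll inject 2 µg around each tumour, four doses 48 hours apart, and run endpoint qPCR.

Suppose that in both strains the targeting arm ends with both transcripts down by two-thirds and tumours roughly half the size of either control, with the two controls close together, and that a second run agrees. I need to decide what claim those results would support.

Those results would support the claim that local treatment with the FOSL-1/YAP siRNA complexes lowers both transcripts and reproducibly slows growth of this subcutaneous tumour in both hosts, roughly halving endpoint size. The response in nude mice indicates that thymus-dependent T cells are not required.

Since the preparation is only sterile where possible, I considered whether bacteria or endotoxin could be shrinking the tumours through inflammation. To explain this pattern, contamination would have to be concentrated in the targeting arm. However, one liposome batch is divided between the siRNAs, so anything introduced during drying, rehydration or extrusion reaches the irrelevant-siRNA arm too. That arm grows like the saline arm, which shows that the carrier and anything in it have little effect on growth. Contamination after the split would have to strike the same arm in both runs, and synthetic siRNA is an unlikely source.

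I can therefore attribute the slowing to the targeting siRNAs, and will report it as the effect of the combined treatment in each strain.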